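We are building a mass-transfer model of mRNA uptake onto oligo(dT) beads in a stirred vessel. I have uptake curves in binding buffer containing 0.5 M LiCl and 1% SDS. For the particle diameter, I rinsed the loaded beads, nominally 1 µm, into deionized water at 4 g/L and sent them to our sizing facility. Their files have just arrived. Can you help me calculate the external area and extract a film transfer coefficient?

Hold off on using those diameters, because they may describe clusters that were absent during uptake. Once loaded, these beads can agglomerate in water in a few minutes, even with intense mixing. The usual range is about 3–6 µm, and your concentration favors the upper end. Your SDS buffer should keep them near 1.1 µm, contrary to what its ionic strength suggests.

External area per suspension volume is a = 6φ/d, where φ is bead volume fraction and d is the surface-weighted mean diameter. A fivefold overestimate of d therefore inflates the coefficient fivefold when you divide the fitted ka by a.

Obtain d again in binding buffer. Beside the instrument, give 0.4 L one minute of probe sonication at about 50 kW/m³. Measure promptly, then at five-minute intervals with stirring for the length of an uptake run, and verify microscopically. Check binding capacity, and repeat the uptake curves if those beads were not similarly dispersed. Evidence across bead types is lacking, so use your own measured distribution.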